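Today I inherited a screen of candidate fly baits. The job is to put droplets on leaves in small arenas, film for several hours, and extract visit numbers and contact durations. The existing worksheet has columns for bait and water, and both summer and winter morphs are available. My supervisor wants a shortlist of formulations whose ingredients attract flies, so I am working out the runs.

A quick shortlist of everything that beats water could include baits whose ingredients attract nothing. Flies investigate moist, visible objects. Even plain agar can receive several times the visits that water does, with a larger gap in contact time, and can sometimes rival food.

So my priority is to give every bait an agar partner in the same arena. I also need agar versus water, to see how strongly my flies respond to the blank. The evidence behind this is thin, and I shouldn't assume my strain behaves identically.

First I'll dissolve agar in water with heat, adding no sugar, dye or preservative. I'll dispense it warm at the bait volume and let it set, taking care not to scald leaves. Since 1–2% is just a plausible starting range, a pilot without flies must confirm that the droplets match the baits in size and remain raised to the end.

Then I'll schedule bait versus agar, agar versus water, and bait versus bait, separately for each morph. Fast-drying baits may also get a water pairing, because agar will outlast them. Each arena gets two droplets on opposite leaflets, randomly assigned, plus separate drinking water. I'll log drying times and carry on scoring those locations, as flies feed on dried deposits.

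For analysis, my replicate is the arena. Visits get a paired test, while contact duration gets its own model as arrestment. I'll report bait-to-agar ratios with confidence intervals and redo the analysis for the time before drying. I mustn't pool agar counts or multiply ratios between pairings, since nearby food can sharply reduce visits to agar.

Where agar beats water and a candidate fails to beat agar, I'll write “attraction beyond a non-nutritive droplet not shown”. That leaves room for a missed difference or for feeding stimulation. Even the winners will need other tests for long-range attraction and field performance.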